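Scattered faint dots are all that a scarce membrane protein shows in STED super-resolution images. Few molecules are labelled, and each spot gives few photons. I read that this noise probably lowers its correlation with a membrane marker, so merely making more protein could resemble moving it there.

My other reading concerned Arabidopsis with a fungal infection. The least stunted families can be the most colonised, probably because fast development goes with both. A breeder choosing by appearance might select susceptibility. Both scores seem to carry a passenger, abundance in one and timing in the other.

Now for my own job.

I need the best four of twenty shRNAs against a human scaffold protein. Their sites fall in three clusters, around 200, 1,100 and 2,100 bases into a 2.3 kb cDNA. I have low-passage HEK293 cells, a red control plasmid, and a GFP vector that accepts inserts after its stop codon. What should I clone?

Cloning the whole cDNA would give each cluster a different location in the measuring device. If location affects the reading, selecting on that reading selects partly for location. Distance from GFP would be my equivalent of abundance or timing.

The analogies can't give me the direction, but experience with these reporters does. Inserts of 1.5–3 kb can understate knockdown, and farther sites tend to score worse. I could lose my best hairpin in the third cluster.

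The plant breeder can adjust statistically, whereas this trend is too loose for that. I'll make three reporters of about 400–650 bp, one per cluster, with sites near GFP and a few dozen native bases flanking them. Each hairpin will meet its own fragment, normalised to red and to that fragment's empty-vector control. Then I'll check the best four on the native transcript.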